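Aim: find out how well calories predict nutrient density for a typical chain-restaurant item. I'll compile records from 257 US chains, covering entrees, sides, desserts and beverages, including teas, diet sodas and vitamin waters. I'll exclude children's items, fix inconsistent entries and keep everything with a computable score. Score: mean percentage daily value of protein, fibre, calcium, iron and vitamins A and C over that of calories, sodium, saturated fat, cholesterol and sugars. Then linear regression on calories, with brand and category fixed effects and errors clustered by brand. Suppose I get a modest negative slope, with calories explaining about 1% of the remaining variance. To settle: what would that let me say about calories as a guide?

It would say very little about calories as a guide for a typical item, because the 1% could mostly reflect how the score behaves for a few drinks.

Teas, diet sodas and some vitamin waters have denominators close to zero but remain computable. A fortified drink averaging 20% of daily value on top and 0.2% underneath scores 100, while an ordinary entree scores roughly 1 or less. Least squares weights deviations by their square, so that one drink can contribute as much variance as tens of thousands of ordinary items. Calories could then predict well among foods and still explain almost none of the total. Because the extreme scores sit at very low calories, they could also create the negative slope.

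Category fixed effects only shift group means, leaving the huge spread within beverages, and clustering changes only the standard errors.

Plot score against calories and check how much residual variance comes from the highest scores. Then fit foods and beverages separately, set aside near-zero denominators, and compare with a rank-based or median analysis. Judge the usefulness of calories from those fits.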